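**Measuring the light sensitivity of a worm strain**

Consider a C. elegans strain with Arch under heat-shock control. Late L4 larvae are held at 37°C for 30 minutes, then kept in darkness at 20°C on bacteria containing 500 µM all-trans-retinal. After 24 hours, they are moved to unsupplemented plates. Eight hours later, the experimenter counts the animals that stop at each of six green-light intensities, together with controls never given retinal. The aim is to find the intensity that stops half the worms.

Removing retinal can defeat an inducible Arch experiment when it happens at induction or within the next few hours. The free supply appears to last no more than about 6 hours, while Arch takes about 12 to become fully effective. The protein then accumulates without its cofactor.

Here, feeding continued for a full day after induction, so Arch accumulated with retinal available. Loaded protein remains useful for at least a further day, which comfortably covers the eight-hour interval. The ordinary analysis applies, and no refeeding is needed.

Express each light setting as power divided by illuminated area. Calculate the fraction of animals that stop, and confirm that the controls keep moving. Plot the fraction against log intensity, fit a sigmoid curve by binomial regression and read off the intensity at which half stop, with its confidence interval. A midpoint of a few mW/mm² is plausible at 550 nm, although it will vary with expression. Report the time since induction as well, because responsiveness declines over the following days.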